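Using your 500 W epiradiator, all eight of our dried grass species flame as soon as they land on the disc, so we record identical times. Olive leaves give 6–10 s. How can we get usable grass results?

Reduce the heat reaching the leaves. On a 500 W disc, thin, dry grass ignites almost instantly, so any differences are smaller than the time it takes to place the sample. Your olive times suggest the apparatus is working normally.

I'd try these in order:

1. Lift the sample off the disc. Support it on 2 mm steel mesh about 1 cm above the surface, aiming for 370 to 400 °C on a thermocouple at the empty mesh. Heaters differ, so raise it if ignition is still immediate and lower it if samples only char. If charring persists, fix a small pilot flame about 1 cm above the sample, though this may shorten the delays.
2. Reduce the power if you prefer contact tests. Use a suitably rated variable transformer or power controller, start with the disc near 400 °C, and adjust in steps of 25 to 50 °C. Let it stabilise and check with a thermocouple each time.
3. Tune the setting on your finest and coarsest species, with five runs each. Delays of a second to a few seconds are usable, provided the fastest clearly exceeds placement time and the slowest still ignites reliably. Then keep that setting for all eight.
4. Standardise the samples. Use the same mass, say 0.2 g so that pile height matters little, cut to 2 cm and spread over the same area. Dry at 60 °C for 48 hours and store in a desiccator, since grass quickly regains moisture.
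5. Make the start sharp. Slide a preloaded, cool holder into place, or withdraw a metal shutter, and time from video. Run about ten samples per species, from at least five plants, in random order. Record anything unlit at 60 s as a non-ignition.

Rerun olive at the new setting if you want to compare it, because the old times won't carry over.

If the grasses still overlap, they may really be similarly ignitable when dry. Measure flame duration, flame height and mass loss rate instead, or burn whole tussocks or trays at realistic packing density. Those tests are better if your interest is field fire behaviour, where arrangement and moisture usually matter most.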